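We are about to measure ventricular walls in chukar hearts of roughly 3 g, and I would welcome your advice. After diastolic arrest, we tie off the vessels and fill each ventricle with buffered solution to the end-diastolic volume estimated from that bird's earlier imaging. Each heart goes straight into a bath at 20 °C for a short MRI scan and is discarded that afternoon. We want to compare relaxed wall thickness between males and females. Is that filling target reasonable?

Yes, keep your end-diastolic target. A much smaller fill is needed when hearts are frozen with embedding medium inside them, because the thin right wall can rupture, apparently as the contents expand against stiffening tissue. Yours stay at 20 °C throughout measurement, so that risk is absent. Underfilling would simply leave the walls thicker and the chambers further from the state you want to describe.

Fill slowly and clear any air bubbles, which distort MR images. Check that the ties hold and that fluid is not escaping back into the atria. Support each heart without squeezing it, and keep the delay between arrest and scanning short and consistent, since contracture thickens the walls.

Choose a resolution that puts several voxels across the right free wall, and set the image planes perpendicular to the long axis. Confirm the cavity volumes on the scans. Then average readings along each free wall at the same anatomical level in every heart, and account for heart size when you compare the sexes.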